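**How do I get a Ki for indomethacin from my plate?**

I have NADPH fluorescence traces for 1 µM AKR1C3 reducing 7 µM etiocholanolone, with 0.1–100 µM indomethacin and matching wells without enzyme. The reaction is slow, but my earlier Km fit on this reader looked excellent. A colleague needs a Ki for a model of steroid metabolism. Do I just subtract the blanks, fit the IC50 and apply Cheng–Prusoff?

**Best answer:** Get the IC50 from product measurements before converting it. Indomethacin dims NADPH fluorescence, and your inhibited slopes will be far smaller than those supporting your Km. Blanks can decline faster than complete reactions, so subtraction can yield activities below zero or far above 100%. Separate NADPH calibrations only rescale those rates and cannot correct their sign.

1. Repeat the series in triplicate with solvent-matched controls and inhibitor-containing blanks.
2. Stop with cold acetonitrile after about 1000 seconds, having checked that product formation is still linear.
3. Add methyltestosterone as internal standard, remove protein, add buffer and extract with tert-butyl methyl ether. Dry and silylate the extract.
4. Quantify 5β-androstane-3α,17β-diol by GC-MS against authentic standards. Confirm that it separates from substrate and is absent from blanks.
5. Express product/time as a percentage of control and fit activity = 100/[1 + ([I]/IC50)^h], where h is the slope factor.

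For competitive inhibition with little inhibitor depletion, Ki = IC50/(1 + [S]/Km). Your enzyme concentration approaches the likely IC50, so treat this as approximate. State which Km you use, because it can depend on the readout.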